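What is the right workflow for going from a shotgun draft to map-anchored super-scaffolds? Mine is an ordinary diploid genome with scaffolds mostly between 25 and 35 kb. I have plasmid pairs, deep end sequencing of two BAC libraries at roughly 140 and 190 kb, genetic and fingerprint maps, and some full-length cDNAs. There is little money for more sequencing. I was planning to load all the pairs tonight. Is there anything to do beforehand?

Tonight's run would probably overstate the genome's length, possibly by a large fraction, and put true neighbors in different super-scaffolds. Your BACs reach across roughly five scaffolds, so several chains can form through one region, each treating the others as gaps. Depth is no guarantee against this, and fingerprints are too coarse to sort it out. Do not count on a global position solver either, since insert lengths vary by about a scaffold's length.

You need medium-range joins first, and you may get them free from someone else's assembly. Require two supporting observations per join, and work in this order.

1. Exhaust your plasmid libraries, shortest inserts first, and compare scaffold lengths with the BAC inserts again. Skip to step 5 only if they are now similar.
2. Find an independent assembly of a close, collinear subspecies or variety. A draft in many pieces will do, because two projects seldom break at the same places. If none exists, sequence 40 kb fosmid ends and use those instead of steps 3 and 4.
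3. Align it to yours, with an identity cutoff based on single-copy divergence. Use dynamic programming to chain reliable hits into unique anchors, permitting short interruptions for polymorphic repeats.
4. Connect your scaffolds where they anchor in succession along one of the relative's. Adopt their order, direction and approximate separation, but leave the gaps unfilled so that sequence differences stay genuine.
5. Apply the 140 kb pairs, then the 190 kb pairs, then the maps.
6. Test the summed span against genome size. Derive that size from your initial scaffolds plus leftover reads, since the adopted gaps belong to the relative. Count intact cDNA alignments on mapped sequence, and check that unplaced sequence holds few genes.

This has not been validated widely, and it can mask true rearrangements, so also plot genetic against physical marker positions. A conflict that independently built assemblies share suggests a map error.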